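Does a band's disappearance in a control prove its identity? On leaf immunoblots, a 50 kDa band that vanishes with reductant resembles a disulfide-linked complex. Yet nonspecific signal, probably on the plentiful enzyme Rubisco, can vanish too, for reasons unknown. Two things sharing a position stay confused if the control removes both.

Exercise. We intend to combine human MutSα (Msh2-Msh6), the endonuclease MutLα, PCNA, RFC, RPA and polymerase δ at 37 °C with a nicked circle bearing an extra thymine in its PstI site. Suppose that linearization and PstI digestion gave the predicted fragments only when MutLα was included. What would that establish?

Solution. The fragments, like the blot band, are recognized by position, and withholding MutLα, like adding reductant, could erase false signal along with true. We would know that cleavage needs MutLα, but could overestimate repair.

Unlike the blot, this assay has a candidate mechanism to isolate. PstI nicks the strand lacking the insertion, and a nearby opposing nick from yeast Mlh1-Pms1 splits the unrepaired DNA. Its human counterpart, MutLα, may do likewise.

To find out, withhold only polymerase, retaining MutSα and the entire nicking apparatus. Subtract any remaining cleavage, which should disappear with endonuclease-dead MutLα if nicking causes it. Don't assume that omitting MutSα gives a valid blank. With yeast proteins this can increase strand displacement and overstate background, although human proteins may differ. Test mispair dependence with the human equivalent of Msh2-Msh6(F337A), which is defective in mispair binding.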